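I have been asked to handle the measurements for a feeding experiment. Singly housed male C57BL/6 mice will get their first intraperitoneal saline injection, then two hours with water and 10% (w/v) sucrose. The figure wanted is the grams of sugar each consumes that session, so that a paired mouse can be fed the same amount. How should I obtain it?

Sharing of bottles is the obvious worry, but these animals live alone.

What gives me pause is a new procedure just before a choice test. Such tests usually yield a fraction, which can shift merely because its denominator does. Indeed, an unfamiliar injection can make these mice drink extra water, lowering preference with hardly any change in sucrose intake.

That may well happen here, but it misleads only if water enters the calculation. I need the sugar actually swallowed, whatever prompted the drinking, and I divide by nothing.

So I need no run of habituating injections. I will measure the volume lost from each sucrose bottle, subtract empty-cage drip, and multiply by 0.1 g/mL to get the partner's ration.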